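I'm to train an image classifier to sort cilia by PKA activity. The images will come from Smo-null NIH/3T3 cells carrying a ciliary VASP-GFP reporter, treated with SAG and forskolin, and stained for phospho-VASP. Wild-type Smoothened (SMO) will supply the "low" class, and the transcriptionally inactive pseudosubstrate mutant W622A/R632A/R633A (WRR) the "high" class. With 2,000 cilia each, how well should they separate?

My labels would come from one assay and my pictures from another. A protein that fails at the end of a pathway can still pass a test made partway along, so that kind of label is only a guess.

Here "high" rests on WRR's failure to induce Gli1. Yet WRR can lower ciliary phospho-VASP, as wild type does, for reasons nobody has settled. I should expect heavy overlap, and a classifier that either fails or learns some irrelevant difference between the lines.

So I need to treat reporter suppression and transcription as separate measurements. Labs get mixed results on this, which calls for a pilot with null, wild-type, WRR and A635S cells. I'll give 100 nM SAG for 24 hours and 100 nM forskolin for 15 minutes, measure background-corrected phospho-VASP over GFP, and take Gli1 mRNA from parallel wells. Null cells can supply my "high" class. If I need a mutant with weakened suppression, it's A635S, designed to turn the pseudosubstrate into a substrate, though it may not reach the null level.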